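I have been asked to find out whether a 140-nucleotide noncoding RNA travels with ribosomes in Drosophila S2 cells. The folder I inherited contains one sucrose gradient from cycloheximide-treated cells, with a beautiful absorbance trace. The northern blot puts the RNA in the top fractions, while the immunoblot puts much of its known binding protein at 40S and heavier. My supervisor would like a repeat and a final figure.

I need to fix the cells hard before lysis, starting near 2% methanol-free formaldehyde for 10 minutes at room temperature. The RNA has parted from its partner, so the complex may be dissociating during handling. That lovely trace only vouches for the ribosomes. A native repeat would reproduce any loss, and the light fixation used for translation factors could too.

I will keep cycloheximide present, quench with 100 mM glycine, wash cold and add detergent lysis buffer. Fixed cells resist opening, so I will sonicate on ice, five times for 10 seconds at about 30% output. Fixed polysomes survive this. The cleared, filtered lysate goes onto 10–50% sucrose.

The dose rests on one RNA in one cell line, so I will try 0, 0.5, 1, 2 and 3%. For each, I will divide RNA signal at 40S and heavier by the gradient total, then take the plateau or the highest dose that lyses well. Broader peaks will not put me off.

The partner should now follow the RNA while eIF3 stays concentrated at 40S. I will report comigration and seek confirmation by an unfixed pull-down.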